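Potassium leakage assays are meant to show whether the antibacterial protein colicin N needs a particular sugar on E. coli. Deleting the enzyme that attaches the sugar stops leakage. Deleting one that supplies its precursor hardly reduces it, possibly because enough sugar still reaches the surface to bind the small dose.

In general, a defect in a pathway need not close it, and a sensitive test can draw a large response from a supposed negative.

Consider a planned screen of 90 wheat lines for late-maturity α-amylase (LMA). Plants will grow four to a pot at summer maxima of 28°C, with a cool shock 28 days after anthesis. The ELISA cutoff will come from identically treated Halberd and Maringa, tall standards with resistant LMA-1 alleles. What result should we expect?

Like the supply mutant, these standards are trusted to give nothing because a gene is altered. Their mechanism may differ, but they too can respond, since a shock after warm growth can amplify LMA. The cutoff may therefore rise and pass susceptible lines. Experience varies among laboratories, so test this locally.

Here the dependable negative is found by its record, since markers cannot identify it. Use Hartog and Janz, which normally remain low after shock. Replicate every control with and without shock in each run, and proceed only if these two stay near baseline while shocked susceptible controls read clearly higher. Calculate the cutoff from shocked Hartog and Janz alone.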